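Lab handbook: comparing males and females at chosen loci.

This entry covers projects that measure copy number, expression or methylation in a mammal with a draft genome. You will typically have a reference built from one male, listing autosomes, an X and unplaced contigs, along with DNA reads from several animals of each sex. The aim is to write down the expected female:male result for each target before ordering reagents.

1. Treat chromosome labels as provisional. A male assembly listing no Y can carry megabases of it inside the X or an autosome, so females may lack your target.
2. Normalise each animal to its autosomal depth, so that library size cannot mimic a sex difference.
3. Plot depth in windows along every chromosome and average each unplaced contig, because chromosome means conceal local blocks. Keep uncovered sites, since absence is the signal.
4. Calculate S = 1 − (mean female depth / mean male depth). Expect −1 for X-specific sequence, 0 for autosomal or pseudoautosomal sequence, and 1 for Y.
5. Flag S above about 0.7, meaning female depth below 30% of male depth. Demanding zero would lose Y regions that attract mismapped reads. Real Y can fail even this cutoff, so check where Sry scores and leave intermediate values unassigned.
6. Confirm candidates by male-specific PCR, because depth cannot show whether your primers also amplify an X copy.
7. Remove Y blocks from X and autosomal comparisons, where they would imitate male bias, and predict each assay from its measured class.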